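Dear colleague,

A brain spectroscopist would naturally assume that the magnetic resonance peak at 3.56 ppm is myo-inositol. In mouse lumbar spinal cord, it is probably mostly glycine, which resonates at almost the same place. A rise can thus be taken for a glial reaction that the spectrum never demonstrated.

An enzymologist can slip similarly with SOD1. Its EGFP-tagged form migrates so near a mouse cell's own enzyme on native gels that host activity is counted with it, probably flattering weak variants most. Both people let a location stand for an identity. That brings me to your plan.

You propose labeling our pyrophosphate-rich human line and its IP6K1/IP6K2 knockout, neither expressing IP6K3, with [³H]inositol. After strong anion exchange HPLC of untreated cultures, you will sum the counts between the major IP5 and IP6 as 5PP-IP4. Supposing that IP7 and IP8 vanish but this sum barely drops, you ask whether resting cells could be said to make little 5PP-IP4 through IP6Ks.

Your sum is also defined by location, and will report everything found there. The window is your spectral peak, and other inositol phosphates are your host enzyme, giving signal where the product is missing. You could end up dismissing a real pool.

The analogies can't tell you the proportions, and unlike in the cord, the expected compound may well dominate its own peak. In the one line characterized, the peak at the 5PP-IP4 position falls strongly without IP6Ks. An earlier peak, I(2,3,4,5,6)P5 or its enantiomer, rises and conceals the drop.

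So run standards for both, collect narrow fractions, and integrate each alone. Normalize to lipid counts and obtain the knockout-to-wild-type ratio, R, at least three times. Expect a remnant, probably a co-eluting species, and call it unidentified. Report 1 − R as the IP6K-dependent share, noting that it will be too low if that species also rises.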